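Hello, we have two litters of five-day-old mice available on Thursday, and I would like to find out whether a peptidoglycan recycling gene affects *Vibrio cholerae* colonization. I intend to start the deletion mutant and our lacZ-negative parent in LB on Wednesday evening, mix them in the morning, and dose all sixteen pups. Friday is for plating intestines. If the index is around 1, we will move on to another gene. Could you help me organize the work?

Give only eight pups the overnight mixture, and give the other eight growing cells. A *V. cholerae* envelope mutant can be nearly as fit as wild type in infant mice after overnight culture, yet about 50 times less fit when dosed in exponential phase. Your present schedule would miss that if your mutant behaves this way.

On Wednesday, start the separate cultures at 37°C as planned.

Early on Thursday, subculture both into fresh LB, keeping the overnight tubes. When each fresh culture reaches OD600 0.2 to 0.3, dilute it 1:100 in LB. Dilute the overnights 1:1,000. Make one 1:1 mixture per phase, plate each for its input ratio, and gavage 50 μl per pup, splitting both litters between mixtures.

On Friday, at 24 hours, plate small intestine homogenates on X-gal. Once colonies appear, divide each blue-to-white ratio by the appropriate input ratio, take geometric means, and compare groups by Mann-Whitney U test.

Move on only if both groups are near 1, and keep working on the gene if the growing inoculum does clearly worse.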